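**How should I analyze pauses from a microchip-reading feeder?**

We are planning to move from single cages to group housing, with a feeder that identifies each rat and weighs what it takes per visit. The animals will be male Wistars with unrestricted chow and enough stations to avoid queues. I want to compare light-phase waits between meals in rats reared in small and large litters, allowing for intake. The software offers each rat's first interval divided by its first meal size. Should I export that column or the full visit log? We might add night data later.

**Best answer**

Export the full log. That column is the satiety ratio, and in freely fed male Wistar rats eating chow in the light phase it mispredicts waits across a wide range of meal sizes. Gut fullness calculated from all the bouts predicts better. Reading microchips changes how you collect the bouts, but the arithmetic is the same.

1. Sort visits by rat and time, merging the records from all stations. Keep even small feeding bouts.
2. Start each rat's fullness x at zero after a long pause.
3. Before each bout, calculate x_start = max(0, √x_previous_end − k × gap/2)². The gap is the seconds since that particular rat stopped eating, and k = 0.00055 for male Wistars on chow.
4. Add the bout, so that x_end = x_start + grams eaten.
5. Group bouts into meals with one consistent rule. For each light-phase meal, note the final fullness and the time until that rat's next meal.
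6. Pool animals within each rearing group and fit interval = a + b × fullness. Wide scatter is normal.
7. Compare the predicted intervals at matched fullness, inside the range seen in both groups.
8. Rerun at 0.5 and 1.5 times k. If your conclusion shifts, measure emptying before relying on it. When x grams clear in T seconds, k = 2√x/T.

Treat night data separately. In these rats, intervals in darkness still follow fullness but depend on it much less, and it isn't established that fullness beats the ratio then. Fix k, take control night records and hold back some animals. In the remainder, calculate the ratio and fit two lines with intercepts to all meals, one on meal size and one on fullness. Compare their errors in the held-back rats.

If nothing improves on guessing the mean interval, report night intervals and meal sizes separately. Otherwise, keep the ratio if it matches both lines, take the meal-size line if it beats the ratio and at least matches fullness, and use fullness if it wins. For your daytime comparison, go with fullness now.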